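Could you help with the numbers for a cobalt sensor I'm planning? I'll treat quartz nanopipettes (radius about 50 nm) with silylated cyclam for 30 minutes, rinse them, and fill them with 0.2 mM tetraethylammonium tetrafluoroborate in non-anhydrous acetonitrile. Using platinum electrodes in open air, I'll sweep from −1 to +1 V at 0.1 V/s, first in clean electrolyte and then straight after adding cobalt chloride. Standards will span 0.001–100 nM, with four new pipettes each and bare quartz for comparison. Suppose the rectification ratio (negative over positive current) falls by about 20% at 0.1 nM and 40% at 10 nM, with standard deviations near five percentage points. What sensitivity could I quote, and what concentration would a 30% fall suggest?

Let's put the two points on a logarithmic axis, since the response grows only twofold over a hundredfold concentration range. We gain 20 percentage points across two decades. Before trusting that slope, we should ask what else could move the ratio.

The acetonitrile takes up water from the air, which can alter the charge on quartz and cyclam. However, our solvent already contains water, each sweep takes 20 seconds, and the second reading follows immediately. Drift would have to reach tens of percent within minutes, and be larger at higher cobalt concentrations, to explain these results. That is unlikely. A small, consistent drift would shift both points together, leaving the slope and interpolation intact, and a cobalt-free addition would measure it.

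Next we consider the salts and surfaces. Even 100 nM cobalt chloride adds only about 0.1% to the electrolyte's ionic strength. The rinse removes loose silane, and the electrolyte and platinum electrodes are common to both readings, with tiny currents producing little electrolysis. Uncoated silanols could bind cobalt, which the bare quartz comparison addresses. Air may oxidise cyclam-bound Co(II) to Co(III), but the metal remains bound and cationic, so with consistent timing that becomes part of the calibration. None of these is likely to overturn the trend.

We can therefore quote a sensitivity of about 10 percentage points per tenfold increase in concentration between 0.1 and 10 nM, with a standard error of roughly 2 using four pipettes per level. The working line is percentage fall = 30 + 10 log₁₀(c/nM), so a 30% fall suggests about 1 nM, provided the intermediate standards support that line. Five points of scatter equals half a decade, giving roughly 0.3 to 3 nM for one pipette, or 0.5 to 2 nM for a mean of four, at about one standard error.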